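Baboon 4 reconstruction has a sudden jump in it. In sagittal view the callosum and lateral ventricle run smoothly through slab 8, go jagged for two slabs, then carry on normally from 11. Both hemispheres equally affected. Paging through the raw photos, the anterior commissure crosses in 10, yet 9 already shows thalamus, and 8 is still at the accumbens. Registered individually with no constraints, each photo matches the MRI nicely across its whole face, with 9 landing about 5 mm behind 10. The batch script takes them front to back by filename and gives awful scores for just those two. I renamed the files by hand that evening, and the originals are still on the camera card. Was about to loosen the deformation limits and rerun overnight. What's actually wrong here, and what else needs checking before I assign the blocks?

Photos 9 and 10 are almost certainly swapped, probably during renaming. Front to back, you should meet accumbens, anterior commissure crossing, then thalamus, making the true order 8, 10, 9, 11. Leave the deformation limits alone, since loosening them would only warp good photos onto the wrong anatomy.

Before assigning blocks:

1. Copy the originals off the card and compare their sequence, timestamps and any visible labels with your renamed files. If the camera order is also wrong, the slabs were probably laid out or photographed out of order.

2. Check the physical slabs against the photos and their bag labels. This tells you whether the tissue is mislabeled too.

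3. Correct the two names in a working copy and log the change. Regenerate or reassign any masks, landmarks and cached transforms tied to those names.

4. Rerun 8 through 11 with the original settings. Both scores should recover, and the callosum and ventricle should run smoothly.

5. Check the full series for steady spacing, duplicates and gaps. Confirm the photographed face and left-right orientation, especially for 9 and 10, because a flipped slab can register deceptively well.

6. Trace any blocks or notes already labeled 9 or 10 to see which numbering they used, and check any other animals you renamed by hand.

Then rerun the full stack and assign from that.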